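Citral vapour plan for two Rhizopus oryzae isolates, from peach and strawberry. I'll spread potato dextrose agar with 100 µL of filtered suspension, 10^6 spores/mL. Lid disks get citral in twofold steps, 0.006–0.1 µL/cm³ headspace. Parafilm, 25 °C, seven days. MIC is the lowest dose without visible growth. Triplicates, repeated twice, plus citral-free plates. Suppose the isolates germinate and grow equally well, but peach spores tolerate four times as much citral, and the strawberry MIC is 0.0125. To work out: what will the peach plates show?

Your lid-disk method works most simply with very volatile compounds, because it treats the amount added as a measure of exposure. Citral is only modestly volatile. Saturated air holds roughly 0.001 µL/cm³, below even your lowest nominal dose, so it is fair to wonder whether all the plates get the same exposure. However, the agar keeps absorbing vapour. Assuming 60 cm³ of headspace and 20 mL of agar, your series supplies roughly 0.3–5 mg, or at most about 15–270 µg/mL in the agar. That is below citral's water solubility, so larger doses can still give proportionally larger exposures.

The method also relies on the compound arriving before growth becomes visible, and Rhizopus is fast, germinating within hours and covering a plate in a day or two. Evaporating a few microlitres from a disk could take roughly half a day, so the higher doses lag somewhat. To change the endpoint, germlings would have to outgrow inhibition during that interval. Citral acts on young hyphae too, and it reaches the agar surface first, where they sit, so I would expect at most a one-step shift. Sealing each plate immediately helps.

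More spores can also raise an MIC, but both isolates receive about 100,000 per plate and germinate equally well. Ordinary counting errors are unlikely to move a twofold endpoint, and the inoculum effect is already built into your strawberry value.

I would expect the peach plates to show growth at 0.006, 0.0125 and 0.025 µL/cm³, probably delayed at the last of these, and no visible growth at 0.05 or 0.1. The citral-free plates should be overgrown. Because Rhizopus spreads so readily, even partly inhibited plates may look full by day seven. The peach MIC should therefore be 0.05 µL/cm³, four times the strawberry value, reported as citral applied per headspace volume.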